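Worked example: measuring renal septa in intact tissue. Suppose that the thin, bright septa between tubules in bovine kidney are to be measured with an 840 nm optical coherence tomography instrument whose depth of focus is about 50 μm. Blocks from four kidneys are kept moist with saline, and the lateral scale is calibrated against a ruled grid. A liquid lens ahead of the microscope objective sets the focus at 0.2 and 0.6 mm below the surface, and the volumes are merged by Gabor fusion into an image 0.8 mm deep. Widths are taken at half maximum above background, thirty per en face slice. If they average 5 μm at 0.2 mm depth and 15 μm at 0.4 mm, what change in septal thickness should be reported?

A measured width combines the true septum with the instrument's lateral blur, so first compare the resolution at the two depths. The 0.2 mm slice lies at a focus, where a 50 μm depth of focus at 840 nm implies a spot roughly 3 μm wide. The 0.4 mm slice lies 200 μm from both foci, about eight times the 25 μm half-range that stays sharp. There the beam spreads to roughly 15 to 25 μm, enough to account for the entire measured width.

The liquid lens might add aberration as it refocuses, but even a perfect lens would leave this gap. Gabor fusion selects the sharpest data available, and neither volume is sharp at 0.4 mm. The grid calibrates distance without correcting blur.

Reacquire with foci no more than 50 μm apart, about sixteen across the 0.8 mm, and check resolution at each measured depth using small beads in a scattering gel.

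No change in septal thickness should be reported from these data, because defocus alone could produce the apparent tripling.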